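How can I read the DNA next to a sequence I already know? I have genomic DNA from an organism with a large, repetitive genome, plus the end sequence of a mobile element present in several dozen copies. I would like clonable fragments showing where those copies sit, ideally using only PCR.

**Best answer:** Give an outward-facing element primer and a walker (ten degenerate bases, then a 3' six-base palindrome) the same 5' tail. Run about 20 linear cycles annealing at 72°C, then **only one to three** at 55–65°C. Dilute 25-fold and reamplify with the tail alone.

Expect discrete bands to be junctions, without nesting. Junctions probably win because they need one inefficient walker priming, whereas background needs two. Annealing permissively throughout would let background accumulate. Evidence is limited, so check that first rounds containing either primer alone yield no bands after reamplification.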